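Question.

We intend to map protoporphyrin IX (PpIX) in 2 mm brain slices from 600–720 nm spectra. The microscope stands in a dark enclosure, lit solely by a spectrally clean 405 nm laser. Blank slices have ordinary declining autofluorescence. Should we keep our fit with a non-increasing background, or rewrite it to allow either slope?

Model answer. Restricting the background builds in a belief, and a false belief distorts whatever is fitted alongside it. In crystallography, modelling manganese as zinc makes a full metal site look partly empty. Likewise, under a filtered white lamp, leaked light can make the background rise, and a fit that prohibits this probably underestimates weak PpIX.

That failure needs a source of rising background. This laser supplies no light between 600 and 720 nm, and the enclosure admits none. What remains beneath the porphyrin signal is the declining autofluorescence of the blanks, which the model already describes. Keep the existing fit, and judge detection from each pixel's uncertainty as usual.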